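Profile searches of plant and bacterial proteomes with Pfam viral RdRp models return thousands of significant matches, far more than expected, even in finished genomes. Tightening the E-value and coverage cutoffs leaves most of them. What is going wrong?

Most of those matches are probably reverse transcriptases (RTs), which share the polymerase palm with viral RdRps. Plants carry thousands in retrotransposons, and bacteria have them in group II introns and retrons. The alignments behind PF05919 and PF00680 have included RT relatives, so these models recognise both and stricter cutoffs separate them poorly.

- Check a hundred hits against all of Pfam with hmmscan --cut_ga. Strong matches to RVT_1 or RVT_2, or neighbouring integrase, RNase H or maturase domains, confirm the diagnosis.
- Build a tree from each responsible model's source alignment, as releases may differ. If it mixes RdRps and RTs, build a separate model from each group.
- Rerun with both RdRp and RT models, keeping proteins that favour RdRp by, say, 10 bits. Calibrate that margin on withheld known sequences.
- Check survivors with Palmscan and BLASTP against nr, since some plant hits will be real endogenous viral elements.

If the hits aren't polymerases, check whether your model set includes viral helicase or protease domains, and whether you're filtering the right output column.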